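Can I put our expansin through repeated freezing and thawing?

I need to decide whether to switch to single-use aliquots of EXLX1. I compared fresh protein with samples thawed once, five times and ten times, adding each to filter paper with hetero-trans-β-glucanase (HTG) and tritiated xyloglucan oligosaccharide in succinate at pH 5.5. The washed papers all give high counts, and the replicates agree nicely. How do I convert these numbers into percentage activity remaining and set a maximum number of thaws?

Best answer: You need to rerun the assay before setting a limit. At pH 5.5, HTG is at its best but barely responds to expansin, so ruined protein could match your fresh sample. Look for the clearest response at pH 4.5, with a middling one at 6 or 6.8.

First, compare fresh expansin with buffer at those four values, in triplicate, including inactive-HTG blanks. Adjust the succinate using a scaled-up imitation of the reaction, because phosphate moves the final pH.

For each reaction, moisten 20 mg of alkali-treated, washed paper with 20 µl of phosphate-buffered saline, with or without 400–800 ng of expansin. Follow with 10 µl holding HTG, 1 kBq of label, 0.45 M sodium succinate and 0.1% bovine serum albumin (BSA). Don't skip the BSA. It apparently stops HTG being immobilised on the paper, and otherwise even inactive expansin might raise counts just by being protein.

Seal and leave for 24 hours at 22°C, staying in the enzyme's linear range, then stop with 30% formic acid. Give the paper 12 hours in 6 M NaOH at 20°C, an hour in 6 M NaOH at 100°C and a night in running water, then count it. Wear a face shield and use vessels that tolerate hot alkali.

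Take off the blanks and work out R, the expansin counts divided by the buffer counts. Keep the pH where R is consistently biggest and counts are safely above background. Check that the boost survives extra BSA, vanishes with soluble xyloglucan in place of cellulose, and needs HTG.

Now run your thawed samples there alongside a dilution series of fresh protein. The response may curve, so read off each sample's equivalent fresh dose. Percentage activity is 100 × equivalent dose / dose added.

The supporting evidence is slim, and stability testing needs its own validation. Confirm that known mixtures of fresh and inactivated expansin read correctly before fixing your thaw limit.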